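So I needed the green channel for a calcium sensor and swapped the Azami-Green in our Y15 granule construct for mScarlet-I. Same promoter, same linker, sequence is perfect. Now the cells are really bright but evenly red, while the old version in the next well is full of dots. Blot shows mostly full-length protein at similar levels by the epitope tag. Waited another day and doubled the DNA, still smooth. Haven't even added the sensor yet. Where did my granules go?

Your granules most likely left with the Azami-Green, because it was part of the assembly mechanism. The original Azami-Green is a tetramer, so each unit carries four Y15 peptides and can crosslink small peptide assemblies into large granules. mScarlet-I is a monomer, so the swap removed that crosslinking, probably leaving clusters too small to resolve. That fits bright, full-length protein staying diffuse despite more time and DNA. Do check that the old map says AG rather than the monomeric mAG.

I'd replace mScarlet-I with a tetrameric red protein such as DsRed-Express2, keeping the same linker, or E2-Crimson if you can image far-red. Avoid original DsRed, which matures slowly and has a green component. tdTomato is unlikely to help either, since it still gives you only one peptide per unit. Go back to your original DNA amount and compare with the old construct at 24 and 48 hours, since a different tetramer may not give identical granules.

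While you clone, co-transfect the old Y15 Azami-Green with your Y15 mScarlet-I at about 4:1, with plain mScarlet-I replacing the red fusion in a control well. If only the Y15 version joins the green dots, its peptide works and it simply lacks the valency to make granules alone. If it stays smooth, the peptide may be poorly accessible in the new fusion, so try a longer flexible linker. That would also be my first suspect if your original turns out to be mAG. If you rearrange the fusion, put Y15 at the N-terminus or follow it with HA, since it may assemble poorly at the extreme C-terminus, and repeat the co-transfection to check.

If the red tetramers disappoint, make the Azami-Green nonfluorescent with a chromophore mutation and use a little Y15 mScarlet-I as the tracer. This stays closest to the scaffold you've already characterized, so it's the better first choice if you need to compare with older data, though you'll have to confirm that the mutant still assembles.

Before adding the sensor, image the new granules alone at your calcium imaging settings. Even slight green emission, concentrated in a dot, can look like a local calcium signal.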